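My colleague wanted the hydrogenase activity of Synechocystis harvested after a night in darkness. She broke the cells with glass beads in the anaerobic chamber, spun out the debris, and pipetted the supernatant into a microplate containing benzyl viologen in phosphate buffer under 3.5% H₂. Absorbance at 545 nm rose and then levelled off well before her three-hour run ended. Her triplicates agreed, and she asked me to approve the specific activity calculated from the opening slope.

I would repeat the assay with extract that has been desalted anaerobically and then given reduced glutathione. A chamber alone may not keep the enzyme active in raw supernatant, so her value could be about half of what is attainable, however well the wells agree. Desalting probably removes small inhibitors or leftover oxygen, and the thiol probably aids reactivation, although neither explanation is proven.

Keeping everything anoxic, she should wash a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. She should load 0.5 mL of supernatant, collect the protein in about 2.5 mL, and measure its concentration. She should then dilute it to 0.5 mg/mL with reduced glutathione at a final 2.5 mM. The stock must be fresh, because oxidized glutathione lowers the rate.

One volume of this goes into ten volumes of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen. That dilutes the thiol, so parallel wells should test 2.5 mM glutathione in the mix. She should read at 545 nm for about 200 minutes, stay within the linear range, and calibrate in the same plate with viologen reduced by titanium(III) citrate.

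Activity in µmol H₂/min/mg is the blank-corrected slope per minute × mL in the well ÷ (2 × absorbance per mM × mg protein in the well). Lags distort opening slopes, so she should report the first 30 minutes, the steepest 30 minutes, and minutes 120–150.

The gain varies between preparations, and she can establish hers by running untreated, desalted, and desalted-plus-glutathione portions together. Neither thiol alone nor hydrogenase-free extract should colour the dye. Finally, she should add hydrogenase-free extract to prereduced viologen. Fading would reveal reoxidation, meaning that her rates are net rates and her plateau need not indicate dead enzyme.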